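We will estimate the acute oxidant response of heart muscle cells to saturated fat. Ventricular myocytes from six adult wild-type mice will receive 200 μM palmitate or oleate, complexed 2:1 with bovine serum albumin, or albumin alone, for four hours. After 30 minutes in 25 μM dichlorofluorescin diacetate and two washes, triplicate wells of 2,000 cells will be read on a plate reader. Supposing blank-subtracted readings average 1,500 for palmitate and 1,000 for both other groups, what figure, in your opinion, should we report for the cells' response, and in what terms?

Dichlorofluorescin diacetate crosses the cell membrane, is trapped after esterases remove its acetate groups, and becomes fluorescent when oxidized. It responds to several oxidants, with help from cellular iron and haem proteins, so it gives a relative index of oxidant activity. A good signal depends on an intact cell that can both process and retain the dye.

That raises the question of whether palmitate might kill enough cells to distort the comparison. Its toxicity depends largely on the unbound concentration and the length of exposure. At two molecules per albumin, nearly all of it is bound, and 200 μM for four hours is a moderate, brief load, for which little extra death is expected. Moreover, the dye is added afterwards and the cells are washed twice. Cells with ruptured membranes would load poorly and lose the dye, so a small excess of dead cells would slightly lower the palmitate reading. Cell death is therefore an unlikely explanation for a rise of this size.

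The controls support a straightforward reading. Albumin alone sets the baseline, and oleate at the same concentration and binding ratio shows that adding a fatty acid is not in itself sufficient.

The figure to report is 1,500 divided by 1,000, which is a 1.5-fold signal, or a 50% increase over albumin alone, with oleate at 1.0-fold. Average the triplicates within each mouse, calculate each animal's ratio, and give the mean and confidence interval with n = 6, using a paired analysis.

Suitable wording would be: "Four hours of exposure to 200 μM palmitate increased dichlorofluorescein fluorescence, an index of cellular oxidant activity, by 50% relative to albumin alone in adult mouse ventricular myocytes, whereas oleate produced no change."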